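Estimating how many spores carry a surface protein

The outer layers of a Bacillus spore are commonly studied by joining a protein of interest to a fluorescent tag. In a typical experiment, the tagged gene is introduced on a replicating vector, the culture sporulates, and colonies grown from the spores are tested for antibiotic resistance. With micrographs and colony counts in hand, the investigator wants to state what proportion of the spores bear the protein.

Integrate the fusion as one chromosomal copy at a neutral locus whenever a proportion is required. The signal is weaker, but usually more than 90% of spores show it. Plasmids can leave many spores unlabeled even when retention exceeds 99%, because carrying a marker does not ensure that the protein is made and assembled. Identify several hundred spores in brightfield, score them against an untagged strain, and divide the fluorescent count by the total. Always make this count, since these expectations derive from exosporium proteins of a single species.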